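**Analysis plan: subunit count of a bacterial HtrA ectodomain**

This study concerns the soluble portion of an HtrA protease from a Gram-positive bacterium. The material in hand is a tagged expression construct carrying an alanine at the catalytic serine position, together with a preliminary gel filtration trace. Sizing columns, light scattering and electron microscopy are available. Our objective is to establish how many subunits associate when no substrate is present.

**Primary measurement.** The assignment will rest on the wild-type ectodomain. Replacing the catalytic serine can cause an otherwise monomeric HtrA to purify largely as a hexamer, so the existing construct will serve as a comparator. Ligand removal will not substitute for this control, because it cannot exclude an effect of the mutation itself. The effect's generality is unknown, and the paired design will show whether it applies here.

**Preparation.** We will revert the alanine to serine without changing tags or boundaries. Both proteins will undergo native nickel affinity and size exclusion purification, with all peaks retained. Self-digestion will be tested before any measures are taken against it.

**Acceptance criteria.** Wild-type material must be full length by SDS-PAGE and must cleave β-casein at 37°C with both proteins at 10 µM.

**Sizing.** Each protein will be loaded on a calibrated column at 10, 50 and 200 µM. Earlier elution at higher loads will suggest self-association. We will also cover roughly pH 6 to 9, since acid dissociates some HtrAs. Isolated peaks will be reinjected, because slow exchange can make their proportions depend on preparation history.

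**Calculation.** The subunit estimate will be apparent mass divided by sequence mass. A value modestly above one is compatible with a flexible monomer. Ambiguous values will go to multi-angle light scattering or ultracentrifugation.

**Decision rules.** Intact, active, substrate-free wild type will define the resting state. We will not presume a trimer, as Gram-positive ectodomains can be monomeric. Species confined to the variant will be labeled mutant-associated and examined by mass spectrometry for peptides, refolding and substrate addition. The variant may replace the wild type only after the two are shown to agree. Without intact wild type, the assignment will be provisional.

**Scope.** Cryo-EM will address only the architecture of larger particles, because it largely misses small monomers. Our conclusions will not exclude assembly on the membrane or around substrate.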